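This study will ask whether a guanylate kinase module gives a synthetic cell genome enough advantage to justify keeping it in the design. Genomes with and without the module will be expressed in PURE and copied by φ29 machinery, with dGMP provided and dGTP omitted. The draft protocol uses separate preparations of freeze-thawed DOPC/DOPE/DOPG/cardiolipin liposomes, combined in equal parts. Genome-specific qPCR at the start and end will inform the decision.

The endpoint will be fold amplification with the module divided by fold amplification without it. The draft membrane would undervalue the module, because producers support substantial replication of kinase-free genomes in other liposomes. We will therefore use DOPC/DOPE/DOPG/cardiolipin/cholesterol at 35/25/8.5/1.5/30 mol%, from beads coated just before use. This approximately doubles the endpoint in a single 1:1 round. Because cholesterol only partly reserves the benefit for its producer, some copying of module-free genomes will be expected. The design decision will rest on the ratio obtained in cholesterol-containing liposomes.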